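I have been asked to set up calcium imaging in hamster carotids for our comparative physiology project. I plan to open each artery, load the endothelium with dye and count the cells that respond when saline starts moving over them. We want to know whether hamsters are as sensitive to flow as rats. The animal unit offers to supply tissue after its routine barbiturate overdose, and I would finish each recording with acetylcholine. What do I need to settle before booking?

I need to settle how the animals die. In excised rat carotids, euthanasia with the pentobarbital product Pentoject almost abolishes the endothelial Ca²⁺ response to flow, even after washing. Most cells still answer acetylcholine, so my closing check would pass an affected artery. Whether hamsters are affected is unsettled, and I should assume they could be. Otherwise I might report a drug effect as a species difference.

Euthatal at 200 mg/kg intraperitoneally preserves the response in rats, so "barbiturate overdose" tells me too little. CO₂ also leaves the rat response normal, and it keeps both the drug and its additives out of my tissue. That makes it the simplest choice for both species.

At the rig I will use fresh saline with 2 mM pyruvate, apply flow, and only then add 100 nM acetylcholine. Two failures would send me to dissection damage or dye loading. A failure of flow alone would send me to perfusion and pyruvate, then to shear and the preparation.

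I will decline the routine injection and book both hamsters and rats for approved CO₂ overdose.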